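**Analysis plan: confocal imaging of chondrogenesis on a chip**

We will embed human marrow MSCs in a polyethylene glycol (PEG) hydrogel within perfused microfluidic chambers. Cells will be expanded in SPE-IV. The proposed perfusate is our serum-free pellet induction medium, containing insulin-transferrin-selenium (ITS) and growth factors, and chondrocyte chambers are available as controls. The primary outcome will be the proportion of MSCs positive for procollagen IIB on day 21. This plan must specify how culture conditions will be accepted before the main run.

Marker-positive counts arise from two events: a cell stays alive in the gel, and it differentiates. Success in pellets does not establish the first. In agarose, SPE-IV-expanded human marrow MSCs die in the same serum-free ITS medium that differentiates them as pellets. Chondrocytes appear to survive under those conditions, so we will accept neither pellets nor chondrocyte chambers as evidence that our perfusate supports embedded MSCs.

A preliminary comparison will determine the perfusate.

1. We will load a few chambers from one MSC batch, holding cell density and gel formulation constant.
2. Half will receive the proposed medium unchanged. The others will receive it with SPE-IV at 5% of the final volume and the same concentrations of induction factors.
3. Supplementation will begin at embedding and continue at every reservoir refill. The two conditions will have separate fluid circuits and equal flow rates.
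4. On day 10, we will perform live/dead staining within the intact gels and acquire confocal stacks at matched positions. Imaging in place avoids confusing culture death with any injury caused by releasing cells.
5. For each chamber, we will calculate viability as live cells divided by the sum of live and dead cells. Conditions will be compared with the chamber as the unit of replication.

Is the supplement certain to work here? No. What can be relied on is its effect on these cells in agarose, where 5% SPE-IV from embedding onward maintains good day 10 viability and permits differentiation. Neither the survival problem nor its correction is established for a perfused PEG gel. On our chip, 5% is a starting level that is worth trying and may need adjustment.

We will therefore complete the day 10 comparison first, select the perfusate on MSC survival in intact chambers, and fix that formulation for the main run in which procollagen IIB is scored.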